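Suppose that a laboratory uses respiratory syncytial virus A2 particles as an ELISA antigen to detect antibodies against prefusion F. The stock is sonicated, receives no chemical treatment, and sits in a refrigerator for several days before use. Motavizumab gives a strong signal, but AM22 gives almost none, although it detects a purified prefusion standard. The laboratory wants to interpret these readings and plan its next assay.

Virion F refolds spontaneously and permanently, so sonication or three refrigerated days can leave little in prefusion form.

**Why do the antibodies disagree?** AM22 requires prefusion F, whereas motavizumab also binds refolded F.

**What should replace this stock?** Use virus harvested that day, cold and unsonicated. Time the harvest for a high ratio of AM22-derived to motavizumab-derived concentration.

**What if the assay must wait?** Fix fresh virus in roughly 0.05% formaldehyde for 12–24 hours at room temperature. Evidence is limited, so titrate: too little permits decay, and too much destroys binding.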